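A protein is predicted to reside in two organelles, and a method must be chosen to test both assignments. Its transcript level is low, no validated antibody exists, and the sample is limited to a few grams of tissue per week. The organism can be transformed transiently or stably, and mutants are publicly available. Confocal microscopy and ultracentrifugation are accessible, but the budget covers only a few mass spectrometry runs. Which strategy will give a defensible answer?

Make stable lines expressing a fluorescent fusion from the native promoter in the null mutant, then test both locations by confocal imaging and by immunoblotting fractions for the tag. This provides two kinds of evidence without a specific antibody, and rescue of a mutant phenotype shows that the fusion works. Discovery proteomics is a poor first choice because it easily misses scarce proteins and detects contaminants.

Use the genomic sequence, including introns and the native 5′ untranslated region, to preserve alternative starts and splicing. Put GFP or mNeonGreen plus an epitope at the C terminus if the predicted signal is N-terminal. A C-terminal signal, such as a peroxisomal one, requires a different position, and signals at both ends call for an internal tag. While the lines are being made, check the constructs transiently against markers for both organelles, treating overexpression results as provisional.

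Image at least three independent lines, with untransformed and single-color controls. Then enrich each organelle from a few grams of the best-expressing tissue by differential centrifugation and a small density gradient. Blot three independent preparations for the tag and for markers of both organelles and likely contaminants. The protein must be more abundant in each fraction than cross-contamination can explain. Protease treatment with and without detergent distinguishes imported protein from material stuck outside. If the signal is weak, immunoprecipitate from pooled fractions, completing protease treatments before freezing.

Next, disrupt each predicted targeting signal. Losing one location while retaining the other is particularly persuasive, although a single ambiguous signal may serve both.

Stable native-promoter lines can be too dim to exclude a location. If one is missing, check whether a more abundant, redundant paralog occupies that organelle, since its presence can sometimes keep a scarce protein undetectable there. If so, express the native-promoter fusion transiently in the paralog's knockout and wild type at matched settings, with a strong-promoter version in wild type as a second test. Signal in both the knockout and the overexpressing cells supports targeting, but doesn't establish how much is normally there.

If one pool is still too faint to see, use split GFP with the large fragment targeted to that organelle. For mitochondria or chloroplasts, in vitro import offers another independent test. Save mass spectrometry for targeted detection of the untagged protein in wild-type fractions, with the null mutant as a control. Failure to detect it in one organelle sets an upper limit on that pool without proving absence.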